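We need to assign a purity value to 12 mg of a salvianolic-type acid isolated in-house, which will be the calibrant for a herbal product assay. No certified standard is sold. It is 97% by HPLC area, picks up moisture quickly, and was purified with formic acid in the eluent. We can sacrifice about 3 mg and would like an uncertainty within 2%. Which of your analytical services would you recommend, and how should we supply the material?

I'd recommend quantitative proton NMR with a certified internal standard. It gives mass fraction without needing a standard of your compound, whereas HPLC area misses water, salts and residual formic acid. The result may be well below 97%.

Dry the whole batch to constant mass under vacuum at room temperature. Supply three portions of about 1 mg in tightly sealed amber vials, with the proposed structure, chromatogram and any salt information. Weighing will dominate the uncertainty, so request a microbalance reading to 0.001 mg or better, ideally under dry nitrogen. A five-place balance won't do.

Ask for three independent preparations in DMSO-d6, with a standard such as certified dimethyl sulfone, after checking for overlap with your side-chain signals near 3 ppm. Certified 1,2,4,5-tetrachloro-3-nitrobenzene is an alternative if that region is crowded. Have only sharp, individually assigned signals integrated, since some CH signals of these acids can broaden out of sight in DMSO-d6 and make the total aromatic integral read low. Specify a delay of at least seven times the longest T1 and signal-to-noise above 250. An expanded uncertainty within 2% is then realistic, and formic acid can be measured near 8.1 ppm. Skip Karl Fischer, which would consume too much material.

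The value only holds at the moisture content when weighed, so portion the remaining 9 mg in the same session and store it sealed at −20 °C. If dry weighing proves impractical, have a stock solution's concentration assigned by qNMR and dilute your calibrants directly from it.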